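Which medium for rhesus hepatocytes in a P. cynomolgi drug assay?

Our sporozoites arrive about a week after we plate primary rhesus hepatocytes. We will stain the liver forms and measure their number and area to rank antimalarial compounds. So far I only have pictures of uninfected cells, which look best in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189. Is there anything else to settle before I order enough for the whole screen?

Run an infected pilot before ordering, because the appearance of the hepatocytes cannot tell you how the parasite will fare. That recipe keeps human hepatocytes differentiated, yet tends to give fewer, smaller P. falciparum schizonts than B27 medium alone. This happens even though IWP2, SB431542 and DAPT each help separately. The reason is unknown, and your species may respond differently, so let your own parasites decide.

1. Use serum-free Williams' E with B27 as the reference.
2. Give each additive its own wells, starting the day after plating. Feed daily and resume after inoculation.
3. Include the full recipe, with cells from the same animal and sporozoites from the same batch.
4. Once schizonts have had time to grow, score number and area separately. Count host nuclei to detect cell loss.
5. Repeat for at least three independent infections.

Take the single additive that most improves the measurement your screen depends on, or plain B27 medium if none helps. Buy all five only if together they outperform both that additive and the reference.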